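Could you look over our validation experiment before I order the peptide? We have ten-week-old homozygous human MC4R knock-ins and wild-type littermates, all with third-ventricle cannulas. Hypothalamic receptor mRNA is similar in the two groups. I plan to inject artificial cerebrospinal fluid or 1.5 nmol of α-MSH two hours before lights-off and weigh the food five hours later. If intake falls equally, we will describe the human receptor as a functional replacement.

Lower the dose, because 1.5 nmol can suppress feeding fully even through a receptor with poor sensitivity. Give vehicle, 40 pmol and 200 pmol α-MSH, using 2 µL of 20 and 100 pmol/µL. These amounts rest on limited evidence, so check that the lower is near the smallest that reliably works in your littermates. Normalize intake to each mouse's baseline and test the genotype-by-dose interaction. Knock-ins that lag at 40 pmol but match at 200 have reduced sensitivity. If both doses act maximally in both genotypes, step down again before claiming equivalence.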